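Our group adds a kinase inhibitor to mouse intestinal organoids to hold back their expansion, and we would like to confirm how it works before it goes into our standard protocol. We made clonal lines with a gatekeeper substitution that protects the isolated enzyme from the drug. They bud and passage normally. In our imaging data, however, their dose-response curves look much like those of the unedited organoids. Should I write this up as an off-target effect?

Overlapping curves can arise when another target dominates, but also when two effects cancel. The substitution protects the kinase while weakening it, the organoids rely more on a second kinase, and the drug inhibits that one as well. Normal budding could conceal a loss of half the activity, so hold off.

Begin with equal amounts of mutant and normal enzyme, and measure phosphorylation of a separate substrate without drug. Switch to a more active resistant allele if needed. Screen related and coexpressed pathway kinases for inhibition, especially those with small gatekeepers.

Now repeat the imaging with a selective blocker of the suspected backup, a second target inhibitor that misses the backup and that the mutant enzyme resists, and an unrelated drug. Estimate edited-to-unedited EC50 ratios on a log scale across independent experiments, aiming to resolve 1.5-fold differences.

If only the backup blocker gives a ratio below one, compensation is plausible, although your mechanism remains unproven. This reasoning comes from pharmacology on one kinase. Verify it by measuring substrate phosphorylation in treated organoids and asking whether restored activity removes the extra sensitivity.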